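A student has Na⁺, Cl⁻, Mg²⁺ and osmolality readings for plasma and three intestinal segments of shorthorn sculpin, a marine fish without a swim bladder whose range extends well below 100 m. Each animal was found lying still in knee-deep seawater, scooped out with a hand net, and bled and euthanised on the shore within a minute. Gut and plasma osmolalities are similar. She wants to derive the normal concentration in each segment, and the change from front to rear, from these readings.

A gut sample contains the resident fluid plus any seawater that entered during capture. If seawater makes up a fraction f of its volume, conservation of each ion gives

measured = (1 − f) × resting + f × seawater.

Rearranging gives

f = (measured − resting)/(seawater − resting).

The error in a reading is thus f × (seawater − resting). It is positive for Na⁺ and Cl⁻, which are more concentrated in seawater, and negative for Mg²⁺. When a fish is dragged up from a few hundred metres, f can apparently reach about a fifth in the anterior intestine, which imitates an absorption gradient. The resting term must then come from fish allowed to recover at habitat temperature.

These sculpins, however, were lifted from knee-deep water. There was no haul to force seawater inward, so f is effectively zero and the first equation reduces to

measured = resting.

The agreement between gut and plasma osmolality supports this. The student should use her readings directly. She can average them by segment, subtract anterior from posterior values within each fish, and report the mean difference with its confidence interval.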